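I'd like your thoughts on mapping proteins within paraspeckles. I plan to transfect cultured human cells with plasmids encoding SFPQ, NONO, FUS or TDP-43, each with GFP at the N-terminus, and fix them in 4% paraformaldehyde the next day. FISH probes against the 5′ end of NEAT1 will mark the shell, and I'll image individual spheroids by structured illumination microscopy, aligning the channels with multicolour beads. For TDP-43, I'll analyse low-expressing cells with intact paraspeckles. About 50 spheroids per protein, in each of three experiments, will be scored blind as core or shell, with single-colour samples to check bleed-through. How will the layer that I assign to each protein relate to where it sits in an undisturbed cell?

My first expectation is that your assignments will match the native arrangement, with SFPQ, NONO and FUS in the core and TDP-43 towards the shell. Paraspeckles are roughly 350 nm across and structured illumination resolves about 100 to 120 nm, so a filled centre can be distinguished from a ring, especially with aligned channels.

Could the tag or the extra protein put something in the wrong layer? GFP is only about 4 nm long, so its physical offset is negligible. It would have to change what the protein binds. These proteins are positioned by contacts with folded NEAT1 and with one another, and the fusions retain their RNA-binding and interaction domains. Tagged SFPQ and NONO can also pair with their endogenous partners. A fusion that worked poorly would more likely be recruited weakly than form a convincing pattern in the opposite layer.

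Extra protein should mostly raise the nucleoplasmic background or, at high levels, form aggregates, which would lack the NEAT1 ring you use to identify spheroids. The clearest dosage risk is that excess TDP-43 suppresses paraspeckle formation, and you already handle that by choosing low expressers with intact structures. I don't see a likely route to a systematic swap across about 150 blindly scored spheroids per protein.

At the level of core versus shell, then, I would take your assignments as a good guide to where these proteins sit in undisturbed cells.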